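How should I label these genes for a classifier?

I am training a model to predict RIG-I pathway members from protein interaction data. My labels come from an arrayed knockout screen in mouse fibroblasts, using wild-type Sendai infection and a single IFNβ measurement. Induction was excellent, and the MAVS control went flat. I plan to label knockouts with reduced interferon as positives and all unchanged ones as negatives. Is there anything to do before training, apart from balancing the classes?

Treat the unchanged genes as unlabelled. Partial contributors can look normal with wild-type Sendai, so your model could learn to reject real members. MAVS only shows that you can detect losing a core component. To obtain credible negatives, have a subset retested with established C- or V-deficient Sendai, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Request NF-κB and IRF7 readouts, such as IL-6 and early non-α4 IFNα transcripts, alongside interferon and IRF3. Label genes negative only if all are normal. Evidence for this masking is limited to one adaptor, so estimate your mislabelling rate from the retest.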